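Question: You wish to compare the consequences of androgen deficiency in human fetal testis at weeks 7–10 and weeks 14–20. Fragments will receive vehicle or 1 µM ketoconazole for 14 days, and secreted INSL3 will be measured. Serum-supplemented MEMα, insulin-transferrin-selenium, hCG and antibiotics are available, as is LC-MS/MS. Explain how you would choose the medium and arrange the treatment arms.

Model answer: Any additive that regulates the targeted pathway is itself a treatment. Where inhibition is incomplete, an upstream activator may raise flow through the remaining enzyme until the intended shortage disappears.

Of the listed additives, hCG is the major activator of Leydig cell steroid production. Supplied throughout, it can mask ketoconazole's effect, probably for this reason. The consequences of deficiency would then be underestimated. Supplying it only to older tissue would be worse, since masking could pass for an age difference. Results from different laboratories conflict, so suppression must be demonstrated at each age.

Both age groups should receive the same supplemented MEMα, with 10% serum and no hCG or LH. Second-trimester tissue secretes enough testosterone unaided for inhibition to be detected. Divide each fetus among vehicle, ketoconazole and a separate 1 IU/mL hCG arm that tests responsiveness, matching DMSO at 0.1%.

Replace medium every 48 hours, pool it per fragment, and measure testosterone and androstenedione, using paired tests within age groups. Testosterone should fall by about 70% in younger tissue and 30–45% in older tissue, a gap that itself limits the age comparison. Interpret INSL3 only where the hCG-free arms show suppression.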